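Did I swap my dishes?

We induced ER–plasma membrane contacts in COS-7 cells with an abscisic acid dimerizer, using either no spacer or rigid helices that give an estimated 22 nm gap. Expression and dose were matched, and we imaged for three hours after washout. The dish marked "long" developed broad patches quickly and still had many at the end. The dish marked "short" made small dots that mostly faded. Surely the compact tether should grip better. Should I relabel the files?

Keep the labels, because that is the expected order. Longer rigid spacers give quicker assembly, bigger patches, slower disassembly and more leftover contact. The intuition that a compact tether concentrates its partners and therefore holds longer gets this backwards, although the mechanism remains unsettled.

Fit each washout's contact area to A(t) = P + (A_peak − P)exp(−k_off·t), letting P vary. Report ln2/k_off and the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is the pre-drug area. Image longer to check the plateau, since patches surviving three hours need not be permanent.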